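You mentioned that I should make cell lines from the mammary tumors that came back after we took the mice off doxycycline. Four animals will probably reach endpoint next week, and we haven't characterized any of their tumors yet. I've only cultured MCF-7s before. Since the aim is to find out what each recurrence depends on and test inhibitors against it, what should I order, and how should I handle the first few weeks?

Order collagenase/hyaluronidase, DNase I, red cell lysis buffer, 70 µm strainers, collagen-coated dishes, hepatocyte growth factor (HGF) and DMEM/F12. Supplement with 10% tetracycline-free FBS, antibiotics, 10 ng/mL EGF, 5 µg/mL insulin and 0.5 µg/mL hydrocortisone. Omit doxycycline.

Keep tumors separate. First snap-freeze, fix and cryopreserve pieces of each for profiling and backup. Mince the rest, digest for 1 to 2 hours at 37°C, lyse red cells, strain and plate densely, including retained fragments. Give half of each digest 250 ng/mL HGF from plating onward, since Met-amplified recurrences may still need this Met ligand. That doesn't hold for every line, so compare growth in both media.

Feed every two to three days, split 1:2, and deplete fibroblasts by brief trypsinization. Save both fractions, since recurrent tumor cells are often spindly. Freeze by passage three.

Before testing inhibitors, confirm the transgene by PCR, test for mycoplasma, and check tumors and cultures for oncogene reactivation and Met amplification. Drop EGF during assays if growth allows, because it can mask dependencies. Test inhibitors with and without HGF, since ligand-starved cells may barely grow and falsely appear resistant.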